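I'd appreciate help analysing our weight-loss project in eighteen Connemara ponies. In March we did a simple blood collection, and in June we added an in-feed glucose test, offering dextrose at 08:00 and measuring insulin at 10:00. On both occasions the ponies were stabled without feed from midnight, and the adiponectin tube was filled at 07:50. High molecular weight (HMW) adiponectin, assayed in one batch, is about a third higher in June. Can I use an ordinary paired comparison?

Dismissing this increase as a product of June's glucose test would throw away a valid result. That concern arises when HMW adiponectin is drawn after the dextrose, which can raise it by about 20–50% in two hours, and is then compared with a resting value. Your June tube was filled ten minutes before the meal, following the same fast as in March. Both are resting samples, so go ahead with the paired comparison.

1. Subtract each pony's March concentration from its June concentration.
2. Plot the pairs to see how consistent the change is.
3. Use a paired t-test if the differences are roughly normal, or otherwise a Wilcoxon signed-rank test.
4. Report the estimated change with a confidence interval, and give the feeding and collection times in your methods.

You need no repeat assays or adjustment for the test. Describe the finding as a change in resting HMW adiponectin over the weight-loss period. As in any before-and-after design without controls, other changes between March and June may have contributed.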